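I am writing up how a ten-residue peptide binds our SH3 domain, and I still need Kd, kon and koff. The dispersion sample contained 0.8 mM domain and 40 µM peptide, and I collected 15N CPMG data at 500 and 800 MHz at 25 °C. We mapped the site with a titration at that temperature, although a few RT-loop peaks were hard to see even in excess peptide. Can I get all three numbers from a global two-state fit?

Take Kd from the titration instead. Your missing RT-loop intensity suggests that even this short peptide moves between bound conformations, raising the bound R2. A fit with one R2 for both states responds by shrinking the bound fraction, pB. It can overstate Kd by an order of magnitude while getting |Δω| right, though the typical error is not established.

1. Check whether leftover free-bound exchange explains the faint peaks. Recovery on warming supports an exchange origin.
2. Fit Kd to the fast-exchanging titration peaks.
3. Working in mM, set S = 0.84 + Kd and hold pB at [S − √(S² − 0.128)]/1.6.
4. Run a Bloch-McConnell fit with a global kex, one |Δω| in ppm per residue, and independent free and bound R2 values for each residue and field.
5. Calculate koff = (1 − pB)kex and kon = koff/Kd, refitting across plausible concentrations and Kd values.

The result should fit at least as well as the equal-R2 model and put large bound R2 values in the RT loop. Include koff from both models in your paper.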